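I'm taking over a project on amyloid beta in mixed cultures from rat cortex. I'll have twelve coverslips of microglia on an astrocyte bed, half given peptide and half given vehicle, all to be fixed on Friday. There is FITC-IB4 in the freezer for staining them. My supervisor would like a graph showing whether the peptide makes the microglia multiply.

The usual thing would be to count lectin-positive cells and call that the total, but here it would leave out the ramified microglia. Only round ones stain brightly with IB4. If the peptide just makes cells pull in their processes, my graph will still go up.

I'll add CD11b, which labels both forms. That means OX42 at 1:50 overnight at 4°C, then a Cy3 secondary for an hour, with FITC-IB4 alongside. All twelve coverslips go through together, and each gets at least ten random fields at identical settings.

The main graph will show CD11b-positive cells per field, of any shape. A second will show round, IB4-bright cells, scored on coded images with unchanging size and brightness limits. If we want to call that activation, I should back it with IL-6 staining.

Seeing CD11b on every lectin-positive cell wouldn't rescue the original plan, since my concern is the cells the lectin never shows me. I'll answer the question about numbers from the CD11b graph.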